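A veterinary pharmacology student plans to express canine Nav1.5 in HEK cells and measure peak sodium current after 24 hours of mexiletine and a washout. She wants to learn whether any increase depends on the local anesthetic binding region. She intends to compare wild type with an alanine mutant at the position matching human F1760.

**Would a rise in her mutant exclude the region?**

No. In human Nav1.5 in HEK-derived cells, F1760A still gains current after this treatment, but Y1767A does not.

**What should she add?**

She should add the Y1767A equivalent and test both mutants, since the canine pattern needs checking. Each transfection needs matched vehicle cells, and wild type must respond.

**What if the added mutant responds less?**

If the construct-by-treatment interaction supports that difference, she should conclude that the residue matters, without claiming that mexiletine binds there.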